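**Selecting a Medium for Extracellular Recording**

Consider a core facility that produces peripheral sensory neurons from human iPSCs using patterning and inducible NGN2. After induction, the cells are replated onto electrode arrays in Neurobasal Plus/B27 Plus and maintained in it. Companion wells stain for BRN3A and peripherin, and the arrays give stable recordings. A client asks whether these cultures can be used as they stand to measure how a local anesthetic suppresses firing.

Such recordings arise when NGN2 drives stem cells to become excitable neurons, whose action potentials are picked up by nearby electrodes. The kind of neuron produced depends on regional cues received before induction and for a short time afterward. Spikes demonstrate function, while markers establish identity.

This matters when forebrain neurons are wanted. Placing them in Plus at replating favors posterior genes such as HOXA1 and reduces TBR1, although firing continues. For that purpose, patterning is completed over four to six days before doxycycline, and the replated cells are held for a week in Neurobasal with retinoid-free B27 before Plus is introduced.

The facility, however, makes sensory neurons. These have no forebrain identity to lose, and their staining agrees with the intended fate. Immediate use of Plus is appropriate, and the cultures need not be remade. The facility should keep its feeding routine, record a baseline, and apply a range of anesthetic concentrations alongside vehicle controls. Each well's firing is then expressed relative to its own baseline to fit the concentration-response curve.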